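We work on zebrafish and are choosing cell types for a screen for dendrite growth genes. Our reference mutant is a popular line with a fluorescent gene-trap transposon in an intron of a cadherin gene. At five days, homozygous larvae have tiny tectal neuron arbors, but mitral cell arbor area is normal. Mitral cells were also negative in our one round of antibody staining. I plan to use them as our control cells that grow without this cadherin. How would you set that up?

Your transposon sits in an intron, so the whole coding sequence is still there. A little splicing around it could sustain mitral cells while tectal neurons fail, leaving you with a control that needs the cadherin after all.

Test this with a heritable CRISPR deletion before screening. Remove the promoter and essential early coding sequence, or the whole gene. Outcross carriers to your trap's background for several generations, then incross them, expecting a quarter of the embryos to be homozygous. Confirm protein loss by western blot with a validated antibody, and check early embryos for maternal protein.

Measure both arbor types at five days in deletion, trap and wild-type larvae, treating heterozygotes as separate groups. Leakage is only a possibility until you assay the trap for normally spliced RNA and full-length protein.

One negative stain is also weak support. Look at single-cell expression across development, or image entire mitral cells carrying an endogenous tag.

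Use mitral cells as your control only if the deletion spares them. If the trap matches the deletion throughout, keep that too.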